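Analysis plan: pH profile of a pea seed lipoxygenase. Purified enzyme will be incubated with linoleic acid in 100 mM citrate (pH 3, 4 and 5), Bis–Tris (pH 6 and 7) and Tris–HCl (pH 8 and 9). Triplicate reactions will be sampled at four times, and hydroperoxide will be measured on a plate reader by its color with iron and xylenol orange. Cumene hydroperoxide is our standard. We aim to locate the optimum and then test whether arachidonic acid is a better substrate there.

A profile converted with one standard curve could put the optimum at the wrong pH. Color yield depends on the sample's buffer and pH despite the reagent's large acid excess. It tends to rise with pH within each buffer, and differences can approach twofold. Triplicates and time courses share this bias and cannot expose it. We will therefore calibrate all seven conditions separately.

1. We will prepare a blank and a standard series in each buffer at each pH, using the reaction's own buffer batch and concentration. Phosphate is excluded because it binds iron.
2. Fresh reagent will contain 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water, and should be linear to roughly 90 µM. For dilute samples, 110 mM acid gives at least about five times the sensitivity, but is linear only to roughly 20–35 µM and still needs separate curves.
3. We will mix 30 µL of standard, sample or no-enzyme control with 150 µL of reagent and read at 570 nm after 15 minutes at room temperature.
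4. Each curve's linear region will be fitted separately, giving concentration = (sample absorbance − control absorbance) / matching slope. Only then will we calculate and compare rates.
5. For the substrate comparison, we will run each product beside cumene hydroperoxide and multiply cumene equivalents by (cumene slope / product slope). Otherwise, both products would read roughly a quarter too low, and by unequal amounts.
6. We will confirm that a known concentration of linoleic hydroperoxide reads correctly in every condition. Evidence for the buffer effect is limited and rests on cumene hydroperoxide, and its cause is unsettled.
7. In ultraviolet-transparent buffers, we will cross-check linoleic hydroperoxide at 234 nm (ε = 25,000 M⁻¹ cm⁻¹), without assuming that the methods agree away from pH 6.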